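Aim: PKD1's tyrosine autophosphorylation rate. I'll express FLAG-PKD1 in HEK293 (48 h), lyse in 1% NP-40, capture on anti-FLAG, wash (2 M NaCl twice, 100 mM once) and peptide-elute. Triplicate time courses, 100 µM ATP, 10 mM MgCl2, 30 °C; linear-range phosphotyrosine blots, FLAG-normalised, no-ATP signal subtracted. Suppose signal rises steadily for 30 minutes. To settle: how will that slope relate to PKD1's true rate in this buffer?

Following the phosphate from ATP to your band, the first question is which enzyme puts it there. PKD1 is primarily a serine/threonine kinase and a substrate for Src and Abl, so a trace of host tyrosine kinase could compete with its weak intrinsic activity. The no-ATP subtraction would not remove that contribution. However, the contaminant would have to survive detergent lysis, two 2 M NaCl washes and selective peptide elution in amounts sufficient to rival heavily overexpressed PKD1. A tightly bound partner could, but I would expect carryover to be minor. Kinase-dead PKD1 prepared alongside would check this.

Next, the phosphate could go elsewhere or come off again. Some ATP will be spent on serine autophosphorylation, but at a rough 100 nM enzyme you have a thousandfold excess, so depletion is unlikely. A co-purifying phosphatase faces the same washes, and substantial dephosphorylation or exhaustion of available tyrosines would bend the curve towards a plateau. A steady rise for 30 minutes argues against both. Phosphotyrosine acquired in the cells is covered by your subtraction.

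Finally, some protein is left behind in the pellet and on the beads, and some of what elutes may be inactive. FLAG normalisation corrects for the physical losses, although it counts inactive molecules, so you get an average over the eluted population. The final 100 mM wash removes the inhibitory salt. Any cellular regulators stripped away would matter for activity in cells, but you are asking about purified enzyme in this buffer.

I would therefore expect the slope to be a fair, proportional measure of this preparation's tyrosine autophosphorylation rate, with no large bias in either direction. Its units will be relative blot signal per minute. To get phosphates per PKD1 per minute, calibrate against a PKD1 sample of known phosphotyrosine stoichiometry.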